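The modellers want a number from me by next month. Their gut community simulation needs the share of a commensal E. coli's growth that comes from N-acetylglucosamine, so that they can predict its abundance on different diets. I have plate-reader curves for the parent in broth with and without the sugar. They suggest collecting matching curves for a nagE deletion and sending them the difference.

A growth curve records biomass made from everything a cell can import, by whichever route. NagE is a phosphotransferase transporter, and the mannose system also carries this sugar. A nagE mutant could keep eating it, and my subtraction would tell the model that a useful nutrient hardly matters.

I'll spend my one deletion on nagA, whose deacetylase acts after both routes converge, once I've searched the genome for substitutes. Washed cells should fail to grow on the sugar alone over 72 hours, with parent and no-carbon controls alongside. I also need normal glucose growth and rescue by complementation.

That block could inflate the number, though, since trapped sugar phosphate can inhibit growth. I'll divide the mutant's curve area in supplemented broth by its area in plain broth. If the ratio falls below one by more than replicate scatter, I'll look for a lower dose that still helps the parent and spares the mutant. Failing that, I must tell the modellers that the difference includes sensitivity and cannot serve as a purely nutritional parameter.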